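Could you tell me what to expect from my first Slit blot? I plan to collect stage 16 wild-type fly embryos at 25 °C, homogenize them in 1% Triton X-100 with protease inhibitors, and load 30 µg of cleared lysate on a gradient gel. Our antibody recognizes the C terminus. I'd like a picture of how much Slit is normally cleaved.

Your gel will show only what dissolves in the detergent. Once a secreted protein is cut, its pieces need not dissolve equally well, and any piece that clings to insoluble material leaves with the pellet. The intact protein can look strong all the while.

You may therefore see plenty of full-length Slit with little C-terminal fragment, and wrongly decide that hardly any is cut. I can't promise that pattern, because labs disagree. The fragment can be clear near 80 kDa in 0.5% NP-40 extracts. It can also be rarely visible in Triton extracts, yet appear near 40 kDa after dissociated cells are treated with collagenase. Nobody knows why, or whether the buffer matters.

A missing C-terminal band alone cannot measure cleavage, so check how your own preparation behaves. Inspect both sizes, and use an N-terminal antibody to seek the roughly 150 kDa partner, which indicates cutting by itself. If neither C-terminal band appears, extract the pellet in hot SDS. Also dissociate about 75 embryos in 500 µL of M3 medium, spin, and blot the medium. Give the washed cells, in 20 µL of PBS, 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Spin again and blot supernatant and pellet beside a matched sample without enzyme.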